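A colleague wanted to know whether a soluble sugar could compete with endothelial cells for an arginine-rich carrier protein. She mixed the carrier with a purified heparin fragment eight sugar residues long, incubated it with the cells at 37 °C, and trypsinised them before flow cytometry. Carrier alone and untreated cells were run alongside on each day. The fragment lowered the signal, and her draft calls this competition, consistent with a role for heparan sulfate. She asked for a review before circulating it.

Her reading is sound, and the draft can go out.

The detail a reviewer should look for is chain length. Full-length heparin, when there is more protein than it can bind, may collect that protein into particles around a micrometre across. Cells seem to engulf these efficiently at 37 °C, so a supposed blocker can end up increasing the signal severalfold. With long chains, it would be worth comparing protein with available binding sites and titrating across the point where they balance.

She used a fragment of eight residues. A piece that small offers too little room to gather many proteins into a large aggregate, and fragments that do not aggregate a protein give no such boost. Nothing here calls for hunting down a crossover dose or repeating the work in the cold.

She should subtract the fluorescence of untreated cells, express each fragment sample as a percentage of that day's carrier-only value, and show the variation between days. Her phrase "consistent with" is appropriately cautious for a soluble competitor.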